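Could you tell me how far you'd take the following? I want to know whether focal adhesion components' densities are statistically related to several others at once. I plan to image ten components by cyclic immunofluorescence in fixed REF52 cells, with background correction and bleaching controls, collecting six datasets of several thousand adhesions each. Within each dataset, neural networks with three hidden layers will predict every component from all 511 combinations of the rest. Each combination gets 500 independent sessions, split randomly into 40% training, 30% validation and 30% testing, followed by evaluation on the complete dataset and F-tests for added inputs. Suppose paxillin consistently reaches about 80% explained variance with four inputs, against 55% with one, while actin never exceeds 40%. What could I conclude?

A network predicts better with extra inputs when they carry information that the first input lacks. It can also improve by memorizing, so I pause at the final evaluation, which includes the training adhesions. Could that produce your gain? Only 40% of the data are used for fitting. Even if those were fitted perfectly, reaching 80% overall would require about 67% on the remainder, still well above 55%. With thousands of adhesions and a validation set, the real inflation should be much smaller, and your test splits will show it directly. Picking the best combination is also unlikely to produce a 25-point gain consistently across six datasets.

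So I'd conclude that paxillin density is statistically related to several components jointly, with four predicting it substantially better than any one does. That is a statement about shared information, which needn't involve direct binding or causation. Actin is much less predictable from this panel, with at least 60% of its variance left to unmeasured factors or measurement noise.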